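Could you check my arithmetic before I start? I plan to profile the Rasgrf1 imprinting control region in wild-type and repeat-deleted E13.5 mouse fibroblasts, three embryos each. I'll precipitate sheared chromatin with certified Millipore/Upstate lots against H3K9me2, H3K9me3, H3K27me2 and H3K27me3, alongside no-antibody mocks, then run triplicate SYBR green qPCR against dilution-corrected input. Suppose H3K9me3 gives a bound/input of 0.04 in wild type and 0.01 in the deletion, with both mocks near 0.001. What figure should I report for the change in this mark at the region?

I picture a nucleosome at this region as its fibroblast is harvested. Could it lose its mark before capture? H3K9me3 generally turns over across many hours, whereas harvesting takes minutes, and fixation or cold lysis largely stops the enzymes. Handling would have to strip three quarters of the mark from just one genotype, which seems implausible.

Next, its tail spends hours with an antibody that might also accept H3K9me2 or H3K27me3, since both lysines sit in an ARKS sequence. To create this difference, though, the wrong mark would have to supply most of the wild-type signal. That is unlikely with specificity-certified lots, and the parallel precipitations would show whether a related mark falls in step. Slight, constant cross-reaction would only make the loss look smaller.

For the arithmetic, I get 0.01/0.04 = 0.25, with the signals standing tenfold and fortyfold above mock. Subtracting the mocks gives 0.009/0.039 = 0.23, or a 4.3-fold drop, which is practically the same.

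I would report roughly fourfold lower H3K9me3 enrichment in the deletion, a reduction of about 75% (77% after mock subtraction), averaged over both parental alleles.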